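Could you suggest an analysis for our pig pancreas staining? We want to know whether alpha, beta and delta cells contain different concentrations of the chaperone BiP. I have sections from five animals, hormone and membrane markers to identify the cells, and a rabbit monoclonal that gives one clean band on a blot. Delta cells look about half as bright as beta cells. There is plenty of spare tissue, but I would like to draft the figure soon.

Use that spare tissue first. An antibody can recognize only BiP and still detect it less efficiently in delta cells, for instance if a binding partner covers its epitope. Adding pigs would just repeat the error.

Co-stain with a BiP antibody raised in another host, ideally against a different epitope. Titrate both, run each alone to check for competition, and swap the fluorophores. Outline cells from your membrane marker and record the two background-subtracted means, A and B.

For clearly positive cells, compute d = log2(A/median A) − log2(B/median B), using each field's medians. Compare d across the three types, with pigs as replicates for confidence intervals. If delta and beta cells sit one unit apart, the antibodies disagree twofold, which is as large as your whole effect.

Conclude that delta cells have less BiP only if both reagents show it and their disagreement is much smaller than the difference. If they conflict, don't average them. Try mass spectrometry of sorted cells. How often such conflicts occur is unknown, so your original impression may well hold.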